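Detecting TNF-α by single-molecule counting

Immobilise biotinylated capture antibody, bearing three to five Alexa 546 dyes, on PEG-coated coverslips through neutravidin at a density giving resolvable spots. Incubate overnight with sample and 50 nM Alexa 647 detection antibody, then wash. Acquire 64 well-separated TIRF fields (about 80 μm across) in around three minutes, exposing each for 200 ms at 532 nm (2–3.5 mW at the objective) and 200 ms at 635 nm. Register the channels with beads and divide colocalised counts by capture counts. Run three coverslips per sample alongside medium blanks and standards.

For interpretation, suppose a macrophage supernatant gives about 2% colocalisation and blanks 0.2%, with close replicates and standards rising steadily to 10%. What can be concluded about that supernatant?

What I am counting is a red spot at the position of a capture antibody, so I first ask what would produce that without TNF-α. Chance overlap, detection antibody sticking to the surface or capture antibody, and channel leakage could all do it. The medium blanks contain these effects and give 0.2%. Macrophage products might add some stickiness, but they would have to raise that background tenfold to explain the result. That seems unlikely on washed PEG with two antibodies required, and heavy nonspecific sticking would also show up as many red spots away from capture sites.

I also wonder whether the green laser bleaches Alexa 546 enough to corrupt the counts. A few milliwatts over an 80 μm field is roughly 50 W/cm², and each field receives only 200 ms. The fields are well separated, so the three-minute acquisition is not a cumulative exposure. I would expect only a small fraction of dyes to bleach, and an antibody must lose all three to five to vanish. Even then it drops out of both numerator and denominator, leaving the ratio largely unchanged, and the standards receive the same illumination. Bleaching cannot plausibly turn 0.2% into 2%.

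Could something hide signal instead? Shed TNF receptors might mask some cytokine, depending on the antibody epitopes. That would make the estimate low without creating a false positive, and spike recovery would size the effect if I needed total TNF-α. The low percentage itself does not trouble me, because it lies well above the blank and within a steadily rising standard curve.

I conclude that the supernatant contains immunoreactive TNF-α, clearly detected at about ten times the blank signal and within the calibrated range. Its concentration can be read by interpolating 2% on the standard curve, treating the blank consistently and correcting for any dilution. That measures antibody-accessible TNF-α, without establishing its biological activity.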